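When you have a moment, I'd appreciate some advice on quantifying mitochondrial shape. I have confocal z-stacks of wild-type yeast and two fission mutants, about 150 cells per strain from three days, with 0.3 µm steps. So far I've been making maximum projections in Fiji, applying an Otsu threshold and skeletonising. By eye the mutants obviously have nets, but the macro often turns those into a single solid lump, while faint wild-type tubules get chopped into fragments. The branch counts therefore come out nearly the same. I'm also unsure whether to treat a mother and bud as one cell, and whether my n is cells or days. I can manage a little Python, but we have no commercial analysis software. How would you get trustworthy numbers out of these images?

I would segment in 3D with MitoGraph, which is free and was developed for yeast mitochondria. Projection merges tubules at different depths, while Otsu favours bright nets over faint tubules. Your 0.3 µm steps should be usable.

1. Crop individual cells from the raw stacks in Fiji. Count mother and bud as one until cytokinesis, since they share a network, and record bud size.
2. Run MitoGraph with the correct pixel size and z spacing. Inspect overlays for about ten cells per strain, then keep the settings fixed.
3. Measure total length, components per cell, branch points per micron and the fraction of mitochondrial volume in the largest component. That fraction is particularly useful because it survives nets being merged into lumps.
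4. Average each measurement per strain per day, giving n = 3. Plot those means over the individual cells, and use ANOVA with day as a block, comparing each mutant with wild type.

If MitoGraph is awkward to install, try Fiji's Mitochondria Analyzer, which offers 3D adaptive thresholding. For more control, use scikit-image's Sato filter followed by thresholding, skeletonisation and skan.

Tight nets can be below confocal resolution, so no software will recover every branch. Also score cells as tubular, net or fragmented with filenames blinded. This validates the automated results and is publishable by itself.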